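Can preserving a specimen remove the evidence? To find which leaf cell an aphid is tapping, botanists freeze it as it feeds. A direct stream of liquid nitrogen, however, tends to tear away the insect and its embedded mouthparts. Any lightly attached part is at similar risk when preparation brings forces stronger than its hold.

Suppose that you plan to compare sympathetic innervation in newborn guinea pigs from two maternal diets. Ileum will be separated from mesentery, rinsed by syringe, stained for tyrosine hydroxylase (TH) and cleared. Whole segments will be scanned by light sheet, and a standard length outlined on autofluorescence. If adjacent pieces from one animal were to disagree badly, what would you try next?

Here too, force is applied to parts that may separate before they are examined. The outer muscle corresponds to the insect, and the myenteric plexus to the evidence that departs with it. In neonatal mice this loss lowers total TH while leaving the gut apparently whole. Suspect it in guinea pigs before blaming the antibody. Anatomy adds an opposite error, since bright incoming nerve bundles may fall within some outlines.

Botanists can shield their aphid behind the leaf. You may not know which step does the damage, so rely on inspection:

1. Code the scans and render 3D surfaces from autofluorescence and TH.
2. View all sides for breaks in the muscle, verifying them in slices.
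3. Restrict measurement to wall with complete myenteric and submucosal plexuses, without mucosa or lumen.
4. With TH displayed, excise bundles that approach from outside.
5. Compare values before and after trimming. Adjacent pieces should agree better if these faults were responsible.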